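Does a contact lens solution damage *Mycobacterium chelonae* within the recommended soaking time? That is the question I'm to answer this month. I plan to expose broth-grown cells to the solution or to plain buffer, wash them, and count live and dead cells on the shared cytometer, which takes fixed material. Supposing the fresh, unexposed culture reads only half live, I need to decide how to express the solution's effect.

The first thing most people would try is to call that reading 100% and scale everything to it, assuming that mycobacteria stain badly or that fixative spoils the signal. That risks building an assay fault into every result. Young *M. tuberculosis* H37Rv in shaken CMM Mod2 has a waxy envelope too, yet it reads about 90–95% calcein-only when given calcein violet-AM and Sytox green before fixation. Its fraction drops after about four days as double-positive cells accumulate. For my species that baseline is a working assumption, so I'll use early exponential cells and test it.

1. I need unstained, single-stained and heat-killed tubes, plus unexposed cells of matching age for each soak time.
2. I'll make up one calcein violet-AM aliquot in 25 µl DMSO that morning. Each 100 µl of cells gets 0.5 µl, along with 1 µl of 20 µM Sytox green. My starting incubation is the tuberculosis one, an hour in the dark at 37°C.
3. Only then will I spin for 2 minutes at 2,885 × g and resuspend in HBSS with 4% formaldehyde for 30 minutes, observing our validated inactivation rules.
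4. I'll record 10,000 scatter-gated events, with calcein on the 405 nm laser and 450/50 filter, and Sytox on 488 nm and 530/40.
5. Unstained cells will tell me where calcein positivity starts. Stained young cells will give the live gate's Sytox limit, and stained heat-killed cells will mark the dead gate.
6. I'll also plate unfixed, neutralised samples, because a calcein signal doesn't establish that a cell can form a colony.

My first session will cover just young cells, heat-killed cells and equal parts of each. I expect about 90% live, next to none and about half. A young sample at 50% sends me back to the gates, culture age, dye stock and clumps. Once those three tubes read properly, I'll keep the gates and run the soaks.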